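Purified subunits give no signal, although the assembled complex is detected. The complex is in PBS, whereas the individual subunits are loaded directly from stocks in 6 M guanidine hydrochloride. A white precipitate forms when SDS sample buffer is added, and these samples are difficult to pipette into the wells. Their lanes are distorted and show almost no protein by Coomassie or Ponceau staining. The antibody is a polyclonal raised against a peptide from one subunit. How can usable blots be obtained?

The guanidine is almost certainly the cause. Guanidinium forms an insoluble salt with dodecyl sulfate, which traps protein, and the remaining salt distorts the lanes. Very little subunit is reaching the membrane, so the negative blots say nothing about the antibody yet. Remove the guanidine before adding sample buffer, most simply by ethanol precipitation.

1. Take 10 to 20 µg of each subunit, add nine volumes of cold absolute ethanol, and leave at −20 °C for at least an hour.
2. Spin at about 15,000 g for 15 minutes at 4 °C. Note the tube orientation, as the pellet may be invisible.
3. Wash with cold 90% ethanol, spin again, remove all the liquid and air-dry briefly. Overdried pellets are hard to dissolve.
4. Dissolve in 1× reducing SDS sample buffer and heat at 95 °C for 5 minutes. The sample should stay clear.
5. Run 1 to 2 µg for Coomassie and about 20 to 100 ng for the blot, alongside complex containing a similar amount of the target subunit. Use Ponceau on a more heavily loaded lane to confirm transfer.

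If the stocks are concentrated, dilution may be enough for the western. A 1 mg/mL stock diluted 100-fold gives 100 ng in 10 µL with only 60 mM guanidine, which is usually tolerable. Dilute into 8 M urea to keep the protein soluble.

If precipitation gives poor recovery, exchange into fresh 8 M urea by spin desalting or dialysis, since PBS may precipitate isolated subunits. Warm samples containing urea to no more than 37 °C to limit carbamylation. TCA precipitation also works, provided you first dilute the guanidine about tenfold.

Expect only the subunit containing the immunising peptide to react. If it transfers well but remains negative, check that the construct includes that peptide, and use peptide competition to test whether the band in the complex is specific.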